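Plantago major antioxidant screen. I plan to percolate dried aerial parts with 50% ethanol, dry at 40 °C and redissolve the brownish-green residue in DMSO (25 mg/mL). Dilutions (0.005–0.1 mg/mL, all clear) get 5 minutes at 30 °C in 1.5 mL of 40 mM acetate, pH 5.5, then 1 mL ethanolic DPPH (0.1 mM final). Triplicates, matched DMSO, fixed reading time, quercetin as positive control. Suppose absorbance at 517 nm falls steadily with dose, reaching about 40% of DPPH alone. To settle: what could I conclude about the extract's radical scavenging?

Let's follow what goes into the cuvette and ask what else could lower the reading. The extract is brownish-green, so we might suspect its colour. But pigments add absorbance, and so would haze. At no more than 0.1 mg/mL we'd expect roughly a few hundredths at 517 nm, against about 1 for the DPPH in a 1 cm cell. Our fall is about 0.6, so colour is both too small and in the wrong direction. An extract-only blank would correct the slight underestimate.

Next come the solvents. Our mixture is about 40% ethanol, near the lower end for keeping DPPH dissolved, and precipitation could mimic bleaching. However, the control has the same solvent and timing, and such dilute extract is unlikely to drive out over half the dye. DMSO barely reacts with DPPH and is matched anyway.

Could plant acids alter the response by shifting pH? They amount to well under a millimolar, against about 24 mM acetate after mixing, so the buffer wins. The remaining steps are mild: percolation, drying at 40 °C and five minutes at 30 °C might lose a little phenolic material, but would hardly create this activity.

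We can therefore conclude that the extract scavenges DPPH dose-dependently, removing about 60% at the top dose, as is plausible for a plant rich in caffeic acid derivatives. We can interpolate an IC50 within the tested range and compare it with quercetin at the same reading time. That establishes chemical scavenging in this assay, without identifying the compounds or showing an effect in cells.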